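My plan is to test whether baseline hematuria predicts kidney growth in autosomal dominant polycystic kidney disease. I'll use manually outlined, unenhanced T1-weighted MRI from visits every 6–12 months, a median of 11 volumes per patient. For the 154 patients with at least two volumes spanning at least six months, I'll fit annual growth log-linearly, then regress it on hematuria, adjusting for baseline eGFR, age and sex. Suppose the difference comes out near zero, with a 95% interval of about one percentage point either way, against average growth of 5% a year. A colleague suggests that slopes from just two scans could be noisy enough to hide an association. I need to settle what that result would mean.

The obvious reading is that baseline hematuria has little or no association with subsequent kidney growth once eGFR, age and sex are accounted for. Against an average of 5% a year, the interval allows the hematuria group to grow at roughly 4% to 6% if the others grow at 5%.

My colleague is right that a two-scan slope can be noisy. An outlining error of a few percent on each of two scans six months apart can produce an error in annual growth as large as the growth itself. To hide an association, though, such slopes would have to either bias the difference towards zero or make it too imprecise to interpret.

Neither applies here. Growth is the outcome of the regression, and random error in an outcome widens the interval without systematically shrinking the coefficient. Whatever noise the short records contribute is therefore already reflected in the one percentage point either way. Two scans is also only the entry minimum. The median patient has 11 volumes, spanning roughly five to ten years, which determines a slope well. If erratic slopes dominated the analysis, the interval would not be this narrow.

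The result stands as an informative null. I will report that baseline hematuria did not predict kidney growth in this cohort, and that differences larger than about one percentage point a year, a fifth of average growth, are unlikely, although smaller ones remain possible.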